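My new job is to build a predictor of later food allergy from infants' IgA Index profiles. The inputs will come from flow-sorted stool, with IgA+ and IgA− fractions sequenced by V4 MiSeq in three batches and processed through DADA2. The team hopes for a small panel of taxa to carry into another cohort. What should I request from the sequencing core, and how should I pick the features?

A rarefied table won't be enough. Even at equal final depth, index profiles as a whole vary with how lopsided the two raw libraries were. That doesn't establish depth as the cause, but my predictor could learn a pattern that won't carry over to another cohort.

I need raw totals and batch labels, then, so I can calculate rel_depth = log2(IgA+ reads / IgA− reads). I'll plot it by allergy outcome and batch. If the outcome groups hardly overlap, I must call the comparison confounded. I'll also run PERMANOVA on Euclidean profile distances with rel_depth and batch as terms.

For feature selection, within training folds only, I'll fit index ~ allergy + rel_depth + batch + site + age + sex and control the false discovery rate. Hits should hold up under bootstrapping and point the same way in each batch.

Can I just keep that panel? No, because adjusting might strip out real coating signal, and I can't claim it improves accuracy. I'll repeat selection without rel_depth and hand over both panels, marking the taxa that depend on the choice.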